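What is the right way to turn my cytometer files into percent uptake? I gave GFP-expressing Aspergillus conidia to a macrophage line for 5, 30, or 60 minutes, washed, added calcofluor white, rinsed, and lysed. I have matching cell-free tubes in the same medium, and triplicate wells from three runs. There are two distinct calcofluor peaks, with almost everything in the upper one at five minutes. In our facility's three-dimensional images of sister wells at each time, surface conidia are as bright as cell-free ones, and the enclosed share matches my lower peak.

Use the ordinary calculation, with the dim peak counted as internalized.

That reading fails when conidia become hard to stain while still outside cells, as can happen in epithelial coculture. A gate drawn on cell-free conidia then counts external ones as ingested, even if the incubation times match. In your wells, however, the surface conidia stain as brightly as the reference. You also have separate peaks and agreement with imaging from the earliest sample onward, so the dye is reporting location.

1. Identify conidia by scatter and GFP, excluding macrophage debris and clumps. Do not use calcofluor for this selection, because you would discard the ingested conidia.
2. Display calcofluor fluorescence for those events and overlay the corresponding cell-free tube to identify the bright, external peak.
3. Place the boundary in the valley between the peaks. Apply the same rule to every sample, and compare intensities only between files acquired with the same instrument settings.
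4. Export the dim and bright counts for each well.
5. Calculate percent internalized as 100 × dim / (dim + bright).
6. Average the three wells at each time within each run. Then plot the mean and spread of the three run averages, treating the runs as your independent replicates.
7. Label the axis as the percentage of cell-associated conidia internalized. Your washes removed unattached conidia, so the value does not tell you what fraction of the original dose was eaten.

Macrophages commonly internalize most of their associated conidia within an hour, so a large dim peak at 60 minutes is reasonable. Include a representative histogram and the facility's existing comparison when you write up the assay. You need no correction factor or additional experiment to analyze these files.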